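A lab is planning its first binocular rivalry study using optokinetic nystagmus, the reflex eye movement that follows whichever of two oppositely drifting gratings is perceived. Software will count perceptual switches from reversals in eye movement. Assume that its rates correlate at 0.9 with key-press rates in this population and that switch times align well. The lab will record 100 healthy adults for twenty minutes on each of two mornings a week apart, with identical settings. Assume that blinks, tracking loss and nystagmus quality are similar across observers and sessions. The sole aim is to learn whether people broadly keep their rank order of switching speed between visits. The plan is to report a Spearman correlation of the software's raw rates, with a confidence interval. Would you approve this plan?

Your question turns on whether anything besides switching speed could preserve or scramble people's ranks between the two mornings. Settings, duration and time of day are matched, which leaves the measurement itself and the fact that the second visit is a repeat.

The most serious possibility is that the software measures a stable property of people's eyes. Someone who blinks often or has weak nystagmus could be miscounted in the same way twice, making the rates look reliable for the wrong reason. But you specify similar blinks, tracking loss and nystagmus quality across observers and sessions. The correlation of 0.9 with key presses, together with aligned switch times, also gives good grounds to believe that the counted events are perceptual switches. Some residual error may be stable, but it is unlikely to dominate the ranking.

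Familiarity comes with the second visit and might make switching faster. A shared increase would leave the ranks untouched, however. If people change by different amounts and overtake one another, that is part of the instability the lab wants to measure. The same applies to ordinary variation in sleep or alertness, so adjusting it away would answer a different question.

Raw rates may well be skewed, with a few very fast switchers, but Spearman correlation limits their influence, and taking logarithms would change nothing. Twenty minutes ordinarily yields hundreds of switches, so counting noise should be modest beside the wide individual differences generally seen in rivalry. With 100 people, a correlation near 0.7 would have a 95% interval of roughly 0.57 to 0.80, which is precise enough to judge whether order is broadly kept.

Finally, a high correlation would not show that absolute rates agree or explain why people differ, but the lab is making neither claim. None of these objections survives the stated conditions and aim, and I am confident that the design answers the question. Yes, I would approve the plan as written.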